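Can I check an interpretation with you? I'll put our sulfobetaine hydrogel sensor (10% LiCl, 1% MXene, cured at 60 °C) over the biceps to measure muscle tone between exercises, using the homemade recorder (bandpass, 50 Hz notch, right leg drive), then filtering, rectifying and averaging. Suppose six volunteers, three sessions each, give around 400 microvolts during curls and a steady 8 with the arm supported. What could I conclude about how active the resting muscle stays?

The rectifying step catches my eye, because it turns zero-mean noise into a steady positive average. Electrodes and a homemade amplifier could easily contribute several microvolts within your passband, even with the notch and leg drive. A relaxed, supported biceps is normally almost electrically silent, so noise could explain all 8 microvolts, and it would recur across volunteers. That hardly affects the 400 during curls, but at rest you can only say that activity is at most about 2% of the curl signal, and possibly zero. I'd record with the same electrodes over a bony site to estimate the floor, then look for motor unit spikes in the raw biceps trace before calling anything tone.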